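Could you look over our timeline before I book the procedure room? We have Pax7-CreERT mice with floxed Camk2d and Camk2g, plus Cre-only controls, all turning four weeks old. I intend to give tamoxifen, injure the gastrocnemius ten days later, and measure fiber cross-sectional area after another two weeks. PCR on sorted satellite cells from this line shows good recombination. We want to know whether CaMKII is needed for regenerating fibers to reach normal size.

Fiber sizes reflect the protein that cells carry during repair. Tamoxifen removes the genes, but CaMKII can survive in quiescent satellite cells for at least three months, and existing fibers keep making it. Your timeline could therefore hide a defect. Use a first injury to dilute the protein through division, and measure after a second.

Treat both groups alike:

1. Give tamoxifen for six consecutive days, then weekly until week 8.
2. Inject cardiotoxin at week 8 and allow eight weeks of repair.
3. At week 16, blot myoblasts from a separate cohort's injured muscles against controls. PCR cannot establish protein loss. Record fiber size and Pax7-positive cell numbers too.
4. Once CaMKII is gone, reinjure the same muscle in the remaining mice.
5. Measure whole sections 14 days later.

Start with six to eight mice per group, anticipating a reduction of roughly 10–15%. Both fibers and stem cells will be mutant, so either could explain it. The evidence for persistence is preliminary, and you can check it by blotting freshly sorted satellite cells.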